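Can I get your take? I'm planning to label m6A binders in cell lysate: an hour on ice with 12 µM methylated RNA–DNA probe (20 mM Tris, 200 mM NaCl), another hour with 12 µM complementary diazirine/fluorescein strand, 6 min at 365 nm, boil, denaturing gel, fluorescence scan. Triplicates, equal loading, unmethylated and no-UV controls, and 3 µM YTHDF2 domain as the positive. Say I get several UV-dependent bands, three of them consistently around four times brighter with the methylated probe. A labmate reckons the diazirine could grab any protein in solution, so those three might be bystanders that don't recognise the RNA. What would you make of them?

I'd start by comparing the diazirine's possible targets. Water is about 55 M, while lysate at a few milligrams per millilitre holds very roughly 0.1 mM protein. The carbene lasts nanoseconds or less, so it mostly hits water or something already touching the probe. Diazirines also form longer-lived diazo intermediates, so I can believe that some abundant bystanders get labelled.

But could that give a fourfold difference? Both reactions contain the same 12 µM diazirine strand, lysate and light dose. Random labelling should give a ratio near one, and a methyl group on the other strand has no plausible way to quadruple it. Shared background would actually shrink the ratio.

I also wonder about saturation. At 12 µM, the probe probably exceeds both endogenous reader concentrations and their roughly micromolar or tighter dissociation constants. Methylated binding could plateau while weaker unmethylated binding catches up, which again understates selectivity.

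So, with the YTHDF2 control behaving, I'd read those three bands as proteins preferentially recruited by m6A. Your labmate's explanation could fit the equally bright bands. The three are good candidate readers, though a close partner of a reader could also be labelled, so I'd identify them by mass spectrometry and test direct binding with purified protein.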